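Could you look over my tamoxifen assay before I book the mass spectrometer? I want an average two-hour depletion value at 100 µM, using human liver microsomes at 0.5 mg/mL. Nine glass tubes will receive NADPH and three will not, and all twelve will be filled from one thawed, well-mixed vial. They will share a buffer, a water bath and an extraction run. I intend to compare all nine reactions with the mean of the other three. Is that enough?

Yes, that layout works. Sharing a no-NADPH control causes trouble when it crosses from one preparation to another. Human liver and Chinese hamster ovary cell microsomes, for instance, differ by tens of percentage points in how much tamoxifen they lose without metabolism, and subtraction passes that gap off as enzyme activity. Your twelve tubes come from one vial and get identical handling, so they have the same expected background loss. The three controls represent all nine reactions.

Run the tubes together, with a microsome-free blank beside them. For each reaction, calculate the percentage of the dose depleted as 100 × (mean parent without NADPH − parent with NADPH) / parent added. Average the nine values, and include the scatter of the controls in your uncertainty. If the difference lies within replicate scatter, call it unresolved.

Expect roughly half the tamoxifen to go missing in these liver controls, so give the measured concentration beside the nominal 100 µM. Book the instrument and use the one control mean for all nine reactions.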